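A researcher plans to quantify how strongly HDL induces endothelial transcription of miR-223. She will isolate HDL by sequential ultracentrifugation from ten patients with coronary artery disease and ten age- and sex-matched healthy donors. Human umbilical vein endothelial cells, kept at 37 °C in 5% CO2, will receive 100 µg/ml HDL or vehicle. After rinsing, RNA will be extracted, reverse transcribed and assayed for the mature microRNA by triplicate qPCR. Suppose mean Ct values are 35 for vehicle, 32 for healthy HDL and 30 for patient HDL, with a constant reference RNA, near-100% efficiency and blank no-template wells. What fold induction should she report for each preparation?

The arithmetic gives 8-fold for healthy HDL and 32-fold for patient HDL, but consider what makes such numbers mean induction. The comparative Ct method was built for transcripts that cells make themselves, after a stimulus that contains none of the target. Your stimulus doesn't meet that condition. Plasma HDL carries microRNAs, miR-223 is among its best established cargoes, and it can deliver them to endothelial cells. Ultracentrifugation doesn't strip this cargo and may also bring along vesicles containing it. Unrelated HDL-associated RNAs shouldn't register in a specific assay, but imported mature miR-223 is indistinguishable from the cells' own.

Could enough arrive to matter? Endothelial cells make very little miR-223, and a vehicle Ct of 35 suggests only a handful of copies per reaction. Cts of 32 and 30 then need only roughly tens to hundreds of copies, which a little retained HDL could supply. Rinsing won't remove internalised or tightly bound material, and neither the reference RNA nor the no-template wells would reveal it. That near-limit baseline also makes both ratios imprecise.

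You shouldn't report a fold induction of transcription for either preparation. Report approximately 8-fold and 32-fold more cell-associated mature miR-223, a fourfold difference between preparations, most likely reflecting delivery, with patient HDL carrying or transferring more. Measure miR-223 directly in each HDL preparation, and assay pri-miR-223 or nascent RNA in the cells. If the primary transcript stays flat and the mature signal still rises under actinomycin D, the increase is transfer.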